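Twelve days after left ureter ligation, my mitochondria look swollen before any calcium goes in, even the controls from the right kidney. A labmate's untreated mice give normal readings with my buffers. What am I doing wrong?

Possibly nothing. The right kidney takes on extra filtration and shares the injured animal's circulation, and after about two weeks of obstruction its isolated mitochondria can also look swollen before calcium is added. You need sham-operated mice as controls. That may not hold for every strain or time point, and your labmate's result largely clears the buffers but not your handling.

The quickest test is to split the cortex from one untreated mouse, prepare half each, and read both at equal protein concentration. If only yours looks swollen, check these in order:

1. The tissue may be warming. Get each kidney into ice-cold buffer within a minute, before weighing, and assay within about three hours.
2. Homogenization may be too harsh, especially if you treat both sides as hard as the fibrotic one needs. Mince finely and use three to five gentle Teflon pestle strokes.
3. Calcium or fat may be carrying over. Isolate with 1 mM EGTA and 0.1% fatty acid-free BSA, discard the fluffy layer, and omit EGTA from the final wash.
4. Low starting absorbance may just mean underloading. Use about 0.5 mg/mL at 540 nm, correcting the protein assay for BSA. A good further drop with alamethicin shows they weren't already fully swollen.

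If both halves are normal, prepare ligated, right and day 12 sham kidneys together and compare absolute starting absorbance, since normalizing hides the difference. Right kidneys reading below sham suggest a real contralateral effect. Run EGTA and cyclosporin A controls to see whether trace calcium is opening the permeability transition pore. If shams also look swollen, revisit your harvest on surgical animals.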